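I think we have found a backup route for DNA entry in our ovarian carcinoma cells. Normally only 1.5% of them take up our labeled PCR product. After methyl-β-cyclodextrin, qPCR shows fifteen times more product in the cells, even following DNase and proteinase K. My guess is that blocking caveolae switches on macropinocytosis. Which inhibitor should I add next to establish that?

The detail that matters is your 1.5% baseline. A fifteenfold signal needs no backup route if about a fifth of the cells become leaky and each admits an ordinary load. Cholesterol extraction can injure membranes, and your digestions cannot be trusted to erase the result. For now, regard caveolae as untested.

Repeat the treatment over a range of doses, supplying an impermeant dye together with the labeled DNA. Strip with protease and examine the cells by confocal microscopy. More DNA-positive cells, dye entry, or fluorescence across unrelated channels would point to injury.

Multiply the newly leaky fraction by those cells' probe brightness relative to competent cells, then divide by 0.015. That estimates what leakage adds to your qPCR ratio, and it must be far smaller than any reduction you hope to measure. Screen nystatin, cytochalasin D and other inhibitors likewise, since tolerance varies by cell type. Name a route only after independent drugs consistently reduce entry.

Evidence for this explanation is mostly cytological. You can test it by sorting dye-negative cells and seeing whether the rise disappears.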